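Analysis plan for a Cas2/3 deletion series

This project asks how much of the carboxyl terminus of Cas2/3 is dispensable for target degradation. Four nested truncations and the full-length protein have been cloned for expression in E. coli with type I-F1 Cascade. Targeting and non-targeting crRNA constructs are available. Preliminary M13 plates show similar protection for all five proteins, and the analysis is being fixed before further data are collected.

Plaque counts will not be taken as evidence that a truncation is active, because Cascade can suppress M13 in the absence of Cas2/3. We will establish what protection requires by testing the targeting crRNA alone, with Cas2/3, with Cascade and with both.

The primary outcome will be plasmid interference, defined as non-target transformation efficiency divided by target transformation efficiency, each in colonies per microgram. The target will be a multicopy plasmid with a PAM and an entirely matched protospacer. Dilutions will be plated with inducer and selection for all plasmids in at least three independent experiments.

Since Cascade partly interferes with plasmids too, each truncation's contribution will be calculated as log10(its interference) minus log10(Cascade-only interference). The same quantity for full-length Cas2/3 will serve as the reference. If that reference does not clearly exceed replicate scatter, the assay will be declared uninformative. A contribution indistinguishable from zero will be reported as no detectable Cas2/3 activity, whatever the plaques show.

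The shortest active protein will be purified and tested for target degradation with Cascade.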